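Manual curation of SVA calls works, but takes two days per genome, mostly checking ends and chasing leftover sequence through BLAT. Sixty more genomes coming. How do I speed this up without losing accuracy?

I'd script the two checks you keep repeating and review only the exceptions. The biggest saving is to curate each locus once, because most SVA insertions in a new genome will be shared with others. Merge calls across samples by position (within about 50 bp), strand and subfamily, allowing for VNTR length differences, and carry your existing decisions forward.

For each new locus, take the insertion consensus with 500 bp of each flank, run RepeatMasker and Tandem Repeats Finder, and record the target-site duplication, A tail, hexamer and any unexplained sequence. With long reads, try SVAN or TLDR before writing your own.

Align all leftovers, unmasked, in one local BLAT batch. If a 3' piece hits several loci, find its origin by setting aside hits followed by an A tail or sharing a duplication pair with an SVA, as these are probably other transduced copies. Search pieces under about 25 bp against the flanks of known SVAs instead, since genome-wide hits are unreliable at that length. Even about 9 bp can be a 3' transduction, often just the source's own duplication, so look for a match immediately after a candidate source's tail, using unrelated flanks to gauge chance matches. Include MAST2 exon 1 in your library so SVA_F1 elements stop appearing unexplained.

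Automatically accept calls with two clean junctions, a duplication, a tail, good read support and no unexplained sequence, however short (isolated tail substitutions are fine). Send the rest to review with batch IGV snapshots, rather than rejecting them, as that's where unusual transductions and inversions will land.

Before scaling up, tune the rules on some of your curated genomes and test on one you held back. Then freeze the settings and keep checking a random 5 to 10% of automatic passes.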